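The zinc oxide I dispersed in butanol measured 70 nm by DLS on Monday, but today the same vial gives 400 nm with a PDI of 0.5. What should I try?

It has most likely aggregated, as bare zinc oxide readily does in butanol. With a PDI of 0.5, the 400 nm isn't a reliable size, and a few large clusters could be dominating the signal.

First look for sediment, then sonicate the capped vial for 10 to 15 minutes in a cool bath, or probe a portion for two minutes in pulses. Let it reach temperature and measure immediately, after an hour and tomorrow. If it returns to 70 nm and creeps up, the flocculation is reversible, and sonicating just before use may be enough.

If you need it to keep, remake it in dry butanol and seal it well, since absorbed water can change its stability. Add a dispersant before sonicating. PVP is a reasonable first try, screened at about 5, 20 and 50% of the particle mass. A more dilute stock also aggregates more slowly.

If sonication doesn't help, rule out dust by running filtered butanol in a clean glass cuvette, and confirm that the solvent settings and dilution match Monday's. A clean blank points to hard aggregates, so start afresh. Avoid filtering the sample to improve the number, as you may simply remove much of your zinc oxide.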